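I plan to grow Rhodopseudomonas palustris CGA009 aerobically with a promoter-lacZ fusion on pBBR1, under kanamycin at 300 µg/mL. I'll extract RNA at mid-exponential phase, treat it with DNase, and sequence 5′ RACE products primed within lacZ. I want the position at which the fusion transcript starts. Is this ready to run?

Contaminating DNA is the usual concern, and your DNase step deals with that. I also notice a costly construct being propagated before measurement, which lets cells that lose it accumulate. This misleads when those cells count towards the result, as they do in activity per cell.

Your combination is susceptible. In CGA009, kanamycin maintains pBBR1 with mRFP, but leaves below one plasmid per chromosome with lacZ, possibly because it kills weakly. That is why gentamicin is the default for quantitative expression.

However, you are asking for a position. A cell without the plasmid makes no fusion transcript, so it cannot supply a false start site. You may have less template, but the culture still expresses lacZ, and the sequence you amplify will come from cells that kept it. Keep the kanamycin, harvest as planned, and read the start from the junction in your RACE products.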